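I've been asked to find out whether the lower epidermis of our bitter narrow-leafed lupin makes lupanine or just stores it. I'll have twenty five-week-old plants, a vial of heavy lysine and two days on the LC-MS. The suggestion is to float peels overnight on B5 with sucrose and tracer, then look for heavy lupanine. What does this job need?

Floating worries me. In a high-alkaloid cultivar of this species, lower peels lose almost all their alkaloids within six hours in that medium. The reason is unsettled, but I could mistake a working tissue for an idle one.

I'll stand detached leaves with their petioles in 5 mM labeled lysine, peel at intervals through 24 hours, and immediately freeze peel and remainder separately. An early lead in the peel could still be fast import, so I'll confirm with biosynthetic gene qPCR and mass spectrometry imaging. The leaves stay whole until harvest.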